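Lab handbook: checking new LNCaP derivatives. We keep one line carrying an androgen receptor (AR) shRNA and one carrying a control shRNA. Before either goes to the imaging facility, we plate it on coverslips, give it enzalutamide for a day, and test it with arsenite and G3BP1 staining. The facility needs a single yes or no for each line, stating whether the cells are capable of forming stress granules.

1. Confirm the purpose. Measuring AR's contribution would require enzalutamide plus about 20 µM arsenite and fixation at 30–60 minutes, because knockdown only delays assembly and strong stress hides that delay. This check asks only whether granules can form, so the standard dose is right.
2. Apply 500 µM sodium arsenite for 60 minutes, which drives assembly with or without AR's help.
3. Fix and stain alongside unstressed coverslips, which establish background.
4. Pass each line that shows clear granules. Record only that ability, since this test does not measure speed.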